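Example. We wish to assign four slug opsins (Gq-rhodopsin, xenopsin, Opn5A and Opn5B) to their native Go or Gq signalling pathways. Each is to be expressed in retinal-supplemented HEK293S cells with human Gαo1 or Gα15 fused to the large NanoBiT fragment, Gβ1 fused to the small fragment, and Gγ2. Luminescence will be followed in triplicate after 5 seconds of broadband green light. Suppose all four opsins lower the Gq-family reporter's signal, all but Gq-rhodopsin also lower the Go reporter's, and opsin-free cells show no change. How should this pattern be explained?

I read a fall in luminescence as Gα separating from Gβγ, so each decrease indicates activation. The tempting interpretation is that Gq-rhodopsin uses Gq while the other three use both Go and Gq. If that assignment proved wrong despite clean controls, where would the error have entered?

The opsin-free cells tell me that light alone does not disturb the reporter or activate an endogenous receptor. They cannot tell me whether the chosen Gα represents the native pathway, and that takes me back to Gα15. It belongs to the Gq family by sequence and activates phospholipase C, but it is unusually promiscuous, accepting many receptors that normally couple to Gi/o or Gs. That is why it is used as a general adaptor in receptor screens. An opsin that never activates ordinary Gq could readily give a real, light-dependent Gα15 response. For this to mislead me, Gα15 need only behave as it usually does, so I consider it likely here.

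I also wonder whether human Go could misrepresent slug Go. The receptor-contacting end of Gα is well conserved, and the reporter does discriminate among these opsins, so this worries me much less. Gq-rhodopsin's Gα15 response also shows that its failure to activate Go is not due to a nonfunctional pigment.

My explanation is that all four opsins are functional, that xenopsin, Opn5A and Opn5B activate Go, and that their Gα15 responses most likely reflect promiscuity. Gq-rhodopsin is probably Gq-coupled, judging from its lineage and lack of Go response. I would not assign dual coupling to the other three, although these data cannot exclude it. I would repeat the assay with Gαq itself, ideally including the slug protein, and with a known Gi/o-selective opsin tested against both Gαq and Gα15. Native assignment would then need evidence that each opsin and its G protein occur in the same slug cells.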